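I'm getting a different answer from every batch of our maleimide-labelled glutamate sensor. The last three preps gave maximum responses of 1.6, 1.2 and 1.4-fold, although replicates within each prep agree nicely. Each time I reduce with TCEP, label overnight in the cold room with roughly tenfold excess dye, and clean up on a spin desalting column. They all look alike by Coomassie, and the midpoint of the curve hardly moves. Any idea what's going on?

My best bet is variable free dye carryover. One spin column often won't clear a tenfold excess, and the leftover background shrinks the response without moving the midpoint. Next is overlabelling, since overnight incubation can put unresponsive dye on other cysteines or lysines. Labelled but misfolded protein would look similar.

Run all three preps on a gel and image the fluorescence before staining. A dye front that is strongest in the 1.2-fold prep points to carryover, and a second cleanup should restore its response. Otherwise, check dye per protein by absorbance, aiming for about one per intended site.

Next time, remove the TCEP, which consumes maleimide, and use threefold fresh dye for two hours at room temperature, pH 7.0 to 7.2. Quench with DTT, then use size exclusion, which also removes aggregates.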